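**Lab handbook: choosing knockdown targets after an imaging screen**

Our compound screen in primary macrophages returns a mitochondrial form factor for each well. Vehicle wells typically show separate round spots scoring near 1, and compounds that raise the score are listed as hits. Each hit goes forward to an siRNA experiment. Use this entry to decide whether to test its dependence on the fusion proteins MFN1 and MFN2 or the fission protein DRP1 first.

1. **Measure mitochondrial size before choosing targets.** Compare maximum profile diameters in time-matched electron micrographs of vehicle and treated cells. Round mitochondria can score higher by budding during fission, so the screen alone could send you after the wrong machinery.
2. **Compare distributions across several donors.** Start with 100–150 profiles per condition, because individual sections cut at arbitrary angles.
3. **Let size set the priority.** Test DRP1 first if profiles shrink, since that supports fragmentation. Test the mitofusins first if profiles lengthen and tubules are continuous, since that supports elongation.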